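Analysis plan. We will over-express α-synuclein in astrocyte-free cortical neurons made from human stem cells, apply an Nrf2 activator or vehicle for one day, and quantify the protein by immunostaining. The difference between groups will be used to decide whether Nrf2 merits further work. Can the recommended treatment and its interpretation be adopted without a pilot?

Staining differences depend on both Nrf2 availability and the activator chosen. Mouse cortical neurons repress Nrf2. After trichostatin A (TSA) relieves this, 250 nM CDDO-TFEA lowers over-expressed α-synuclein, whereas 10 µM tBHQ does not detectably do so. That is dependable for short treatments of trophically deprived embryonic mouse cultures. Human responses and tolerance need a pilot.

We will therefore check whether TSA raises Nrf2 mRNA, then follow TSA with CDDO-TFEA, measuring α-synuclein, Nrf2 targets, the stress gene Jun and survival. We will not reject Nrf2 before completing that pilot.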